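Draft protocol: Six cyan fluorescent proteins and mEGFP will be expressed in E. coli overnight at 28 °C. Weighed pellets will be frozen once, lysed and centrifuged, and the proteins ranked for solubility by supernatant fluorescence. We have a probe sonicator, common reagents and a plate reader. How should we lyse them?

Comments: Calling everything that stays behind one thing overcounts it. Scoring rehydration as drink minus urine, for example, credits the body with unabsorbed bowel water. Here, whatever escapes pelleting counts as soluble, which could promote a poor candidate.

Fluorescent proteins can aggregate without dimming, and sonication can suspend that material, probably by fragmenting it. Reports are mixed, so include the final check.

1. Add 4 mL of mild B-PER detergent per gram of cells and rock for 15 minutes, without sonicating.
2. Spin above 20,000 × g for 10 minutes and resuspend the pellet to equal volume.
3. Rank by the supernatant's share of the combined fluorescence.
4. Sonicate matched portions for comparison. If mEGFP extracts fully both ways, suspect aggregation in candidates that need sonication.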